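Dear student,

Does a fertile fruit fly necessarily make its sperm properly? Its sperm develop in bundles and are separated by travelling cones of actin. In a mutant, the cones can move normally while leaving many sperm without their own membranes, and the successful bundles keep the male fertile. A process can look right while leaving its work undone.

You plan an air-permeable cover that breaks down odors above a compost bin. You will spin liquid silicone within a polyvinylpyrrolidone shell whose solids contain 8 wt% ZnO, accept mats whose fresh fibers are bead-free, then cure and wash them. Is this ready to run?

Your acceptance test also watches form before the work is finished, and such tests miss later failures. Your smooth shell is like the moving cone, and a silicone strand that survives alone is like the wrapped sperm. You could approve every mat and have no usable cover. Nor can you count on a working fraction, as the fly can.

ZnO in the shell can turn the whole washed mat into a nearly airtight film, perhaps by disturbing the cure, so please change the order. Spin without particles, cure for 24 hours at 100 °C, and rinse three times with ethanol. Then immerse the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol and graft for two hours at 365 nm and 5 mW/cm². Rinse, dry, and accept each cover on its measured airflow.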